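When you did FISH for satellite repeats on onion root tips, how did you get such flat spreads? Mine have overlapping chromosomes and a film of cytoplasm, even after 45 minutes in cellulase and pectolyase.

I haven't done bench work myself, but a cytoplasmic film with overlapping chromosomes most often means incomplete digestion or too little acetic acid clearing. I'd try these in order:

- Wash out the fixative thoroughly in citrate buffer at pH 4.5 to 4.8, then digest only the terminal 1 to 2 mm. Onion roots are thick, so split them and compare 60, 75 and 90 minutes at 37 °C in about 2% cellulase and 1% pectolyase.
- Tease one meristem apart in 45 to 60% acetic acid, remove debris and let it clear for a few minutes. Add a coverslip, tap, warm gently and press hard without sliding. Freeze on dry ice and flick the coverslip off.
- If chromosomes are long and tangled, pretreat living roots with 0.05% colchicine for three to four hours, then fix in fresh 3:1 ethanol and acetic acid.

Phase contrast will tell you which step needs work. Boxy cells in clumps need more digestion, separate but hazy cells need more clearing, and ragged chromosomes suggest overdigestion.

For slides you already have, try pepsin at 100 µg/ml in 10 mM HCl for 10 minutes at 37 °C, then postfix in formaldehyde. If squashes stay poor, switch to SteamDrop, which works well for Allium.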